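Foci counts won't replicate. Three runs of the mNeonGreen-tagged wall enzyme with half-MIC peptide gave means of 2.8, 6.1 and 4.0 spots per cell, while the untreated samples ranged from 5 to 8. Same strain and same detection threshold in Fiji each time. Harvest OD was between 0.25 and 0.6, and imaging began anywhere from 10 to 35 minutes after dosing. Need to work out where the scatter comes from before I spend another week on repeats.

My best bet is the uncontrolled harvest OD and dosing time. The untreated counts vary too, so the peptide is unlikely to be the only source.

1. Reanalyse the existing images first. Divide each treated mean by its same-day control, and plot counts against OD and image timestamp. Three runs can only give hints, but drift within a run implicates timing.
2. Count spots per µm of cell length, since size changes with growth phase.
3. Check spot overlays, because a fixed threshold miscounts when brightness changes. If this is Bacillus MurG, count large and small foci separately, since envelope-active drugs can create large ones while small ones dwindle.
4. Then split one culture, dose at OD 0.25 and 0.6, and image fresh pads at 10 and 35 minutes alongside untreated controls.

For the repeats, I'd standardise on OD 0.3 and 10 minutes. If only treated counts still scatter, use fresh peptide aliquots and low-binding tubes.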